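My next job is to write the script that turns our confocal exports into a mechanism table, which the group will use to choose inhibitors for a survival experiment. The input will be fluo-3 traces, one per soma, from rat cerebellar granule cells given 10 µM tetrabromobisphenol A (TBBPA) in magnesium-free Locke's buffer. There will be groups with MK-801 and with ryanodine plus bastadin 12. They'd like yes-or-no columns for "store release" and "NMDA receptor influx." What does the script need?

Above all, I mustn't let an unchanged MK-801 trace produce a "no." Under these conditions, the somatic rise ignores MK-801 and vanishes with the store blockers, even though TBBPA also drives considerable NMDA receptor-dependent influx. A simple yes-or-no rule would strike a relevant inhibitor off the list. I need ⁴⁵Ca uptake as a second input.

First, I'll request more concentrations, including 7.5 and 25 µM, since imaging does pick up the receptor at the higher one. Each needs four pretreatments lasting five minutes: no blocker, MK-801 at 0.5 µM, ryanodine at 200 µM with bastadin 12 at 2.5 µM, and both treatments. The script will also require evidence that MK-801 blocks a 100 µM glutamate challenge.

For the traces, I'll compute 100 × fluorescence / baseline at 60 and 300 seconds. Using just the early value could hide a late block.

For concentrations where MK-801 changes nothing, I'll ask for uptake wells holding four million cells each. They get 1 µCi ⁴⁵CaCl₂ along with TBBPA or solvent for ten minutes, followed by an ice-cold wash in calcium-free medium with 2 mM EGTA, dissolution in 0.5 M NaOH, and scintillation counting.

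For each pretreatment p, I'll calculate:

evoked(p) = counts(TBBPA, p) − counts(solvent, p)

A missing matched control should stop that calculation. Basal uptake drops by about half with MK-801 and climbs around 70% with the store blockers, and MK-801 prevents that climb too.

The store column can follow the effect of the store blockers on the somatic rise. The NMDA column needs four outcomes per concentration. If MK-801 lowers the somatic rise, I'll print "involved." If it lowers only evoked uptake, I'll print "influx missed by imaging." If it lowers neither, I'll print "no detectable contribution." With negative imaging and no counts, I'll print "unresolved" and keep MK-801 on the candidate list.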